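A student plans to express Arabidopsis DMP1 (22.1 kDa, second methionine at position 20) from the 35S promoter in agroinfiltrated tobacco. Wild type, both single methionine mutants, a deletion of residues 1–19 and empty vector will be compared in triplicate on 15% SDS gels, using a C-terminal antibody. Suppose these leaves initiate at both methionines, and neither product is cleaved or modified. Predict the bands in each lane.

Initiation at the first methionine gives the full 22.1 kDa protein. Initiation at methionine 20 omits 19 residues, or roughly 2.1 kDa, giving a product of about 20 kDa. Both retain the C terminus, so the antibody should detect them equally well.

One concern is that the two forms might merge on the gel. They differ in mass by nearly 10%, however, and a 15% gel resolves this range well, so an adequate run should separate them. DMP1 is a membrane protein and may bind SDS atypically, but both forms share the same membrane-spanning segments. Any anomaly should therefore shift them together without erasing the gap. Gentle warming in sample buffer, instead of boiling, will limit aggregation.

A second concern is that removing one start codon could change use of the other. If the downstream start is reached by leaky scanning, removing the first AUG lets more ribosomes reach it, so the short form should become more abundant. Removing the second AUG should have little effect on initiation at the first. These effects alter intensities, but they do not change which products can be made.

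Wild type should therefore show a doublet at about 22 and 20 kDa, with the upper band probably stronger, although the ratio depends on start codon context and protein stability. The methionine 1 mutant should show only the lower band, probably more intense than in wild type. The methionine 20 mutant should show only the upper band. The deletion of residues 1–19 should show a single band that comigrates with the lower wild-type band and the methionine 1 mutant product. Empty vector should show neither band, and any signal in that lane represents antibody cross-reaction with tobacco proteins.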